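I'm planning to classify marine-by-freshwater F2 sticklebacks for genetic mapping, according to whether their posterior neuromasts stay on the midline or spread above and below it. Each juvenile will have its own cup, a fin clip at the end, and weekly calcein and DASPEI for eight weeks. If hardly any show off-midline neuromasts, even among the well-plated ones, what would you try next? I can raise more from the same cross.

**Best answer:** One of your categories is defined by failing to see something, in animals that have been assayed many times. If detection deteriorates along the way, a feature that develops late is especially easy to score as absent.

Off-midline neuromasts are such a feature, and repeated DASPEI can reportedly make stickleback neuromast labelling unreliable. Why, and after how many exposures, is unknown. You could place fish in the midline-only class by mistake, weakening a true genetic association or concluding that plates and neuromast pattern are inherited separately. Bright staining at the first session would tell you nothing about the eighth.

Before changing the cross, try siblings that have never seen DASPEI. Other labs report mixed results, so make this a check: at stages across the schedule, compare first-time fish with restained fish of the same plate count. More off-midline neuromasts in the first-time fish would point to the staining history.

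Better still, design the mapping that way now. Follow plate timing in one cohort with only calcein, at 0.2% for 10 minutes weekly, and use it to judge when plating finishes. Then give each mapping fish calcein and, a day or two later, a single 15-minute bath in 0.025% DASPEI. Rinse, image, clip and retire it.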